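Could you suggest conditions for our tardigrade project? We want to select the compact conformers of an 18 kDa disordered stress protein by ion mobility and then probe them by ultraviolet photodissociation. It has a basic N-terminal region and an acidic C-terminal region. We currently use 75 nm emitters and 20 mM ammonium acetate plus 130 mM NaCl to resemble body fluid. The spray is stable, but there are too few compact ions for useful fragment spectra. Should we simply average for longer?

Remove the NaCl first by exchanging into 20 mM ammonium acetate alone. That lowers the ionic strength from 150 to 20 mM, calculated as I = ½Σcᵢzᵢ² over each ion's concentration and charge. Your salt probably masks the pull between the basic and acidic regions, leaving an open chain that sprays at high charge. Sodium adduction won't make up for this, and longer averaging only samples the same depleted population. Don't substitute concentrated ammonium acetate, which also masks that pull.

Next, measure the old and new samples several times with identical emitter sizes and mild source voltages. For each run, add together the unit-area cross section distributions of all charge states, weighted by their intensity fractions. Look for a lower mean and a larger compact share, then fragment an abundant low charge state that measures as compact.

I am extrapolating from one other protein, so confirm the direction if you can spare material for NMR. Diffusion should be slower with salt. Report your ions as an enriched population, since they aren't exact solution structures.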